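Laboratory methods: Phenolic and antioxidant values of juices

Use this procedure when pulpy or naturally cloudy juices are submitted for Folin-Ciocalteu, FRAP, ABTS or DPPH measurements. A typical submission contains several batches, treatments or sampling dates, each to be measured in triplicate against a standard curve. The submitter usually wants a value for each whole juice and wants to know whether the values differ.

**Run the reaction on the uncleared extract, and filter only when you are ready to read.** Solids removed earlier can take reactive material with them, even after ultrasonic extraction. Folin values may fall by roughly a fifth to a third, with DPPH probably less affected. Fast centrifugation is no remedy, since it also removes the solids.

1. Sonicate one volume of juice with four volumes of ethanol for 30 minutes to extract it.
2. Resuspend before each dilution or transfer, so that every aliquot carries its share of fine solids.
3. Add the reagents and incubate fully. This probably allows compounds on the particles to react. Stagger the starts, since slow filtration would otherwise make reaction times unequal.
4. Pass the reacted mixture through 0.22 μm Nylon 66 to remove scattering, and measure without delay, using 760 nm for Folin.
5. Take standards and reagent blanks through the same steps so that the calibration applies. Folin gallic acid equivalents are dilution factor × (blank-corrected absorbance − intercept) / slope.
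6. Read reacted standards both filtered and unfiltered, because dye binding mimics activity in ABTS and DPPH. Check background colour with a filtered sample blank lacking colour reagent, and proportionality with two dilutions.
7. Split representative extracts, including the first and last of a series, and find the percentage shortfall: 100 × (1 − result clarified before / result clarified after). This matters because the evidence covers just one juice and one membrane. Precision, linearity and soluble spike recovery cannot exclude the loss.

You may clarify first if the shortfall is negligible or only dissolved material is wanted, and you must for HPLC. If workload forces it, use a low-speed spin followed by filtration for every sample, and label the results as the clarified fraction. In either order, Folin also counts other reductants, such as ascorbate.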